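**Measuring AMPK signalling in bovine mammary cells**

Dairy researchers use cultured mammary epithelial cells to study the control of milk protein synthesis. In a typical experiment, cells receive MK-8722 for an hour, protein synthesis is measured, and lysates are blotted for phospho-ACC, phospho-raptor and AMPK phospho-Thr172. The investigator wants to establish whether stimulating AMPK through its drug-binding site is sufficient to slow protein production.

The bands on these blots are produced by different events. ACC and raptor phosphorylation reflects AMPK's output, which an allosteric drug can increase with little change at Thr172. Phosphorylation of Thr172 itself rises when AMP accumulates. Because excess MK-8722 can compromise mitochondria, choosing the dose with the darkest Thr172 band risks selecting for energy stress, which also slows protein synthesis.

Select the working concentration from the substrate bands instead. Prepare a series from 0.1 to 10 µM in the experimental medium, with vehicle and phenformin controls, and adopt the lowest concentration that gives strong substrate signals while leaving Thr172 near its untreated level. As a guide, about 1 µM or less activates signalling without detectable respiratory harm. By a few micromolar, around half the Thr172 response may depend on AMP. Purified-enzyme potencies vary too widely to set the dose.

These boundaries rest on few cell types and may shift in bovine cultures or with serum. Since the drug can also protect Thr172 from phosphatases, follow up any rise by measuring oxygen consumption or energy charge, (ATP + 0.5 × ADP)/(ATP + ADP + AMP). Active AMPK can buffer ATP, so a normal charge does not exclude mild stress.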